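Anyone growing fibroblasts immortalised with large T might assume that p53, the damage regulator it inhibits, is out of action. Nevertheless, intense and lasting DNA damage can induce p53's target genes and halt division. The regulator is still there, and a strong signal probably mobilises enough of it.

A physiologist might likewise expect a mutation in the pore of an ORAI channel to stop a cell's calcium oscillations. They are only partly inhibited, probably because a little calcium still enters, whereas removing all three ORAI types ends them. Both predictions confuse hindering a protein with taking it away.

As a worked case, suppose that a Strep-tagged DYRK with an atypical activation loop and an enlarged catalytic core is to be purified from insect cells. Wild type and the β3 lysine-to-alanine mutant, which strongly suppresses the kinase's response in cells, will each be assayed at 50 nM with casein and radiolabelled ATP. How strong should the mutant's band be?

The whole enzyme remains in this reaction, with only one contact disturbed. Machinery that is hindered in this way may go on working, so a forecast of nothing tends to be too low. The substitution is the counterpart of large T or the pore mutation, and labelled casein is the output that may persist. Someone expecting 1% of wild type could dismiss a real band as contamination or a swapped tube.

In the cellular examples, a small remainder may be enough. In a divergent DYRK, the remainder itself can be about half of wild type, possibly because a rigid core tolerates the change. Suppression in cells does not predict it: a half-active mutant can be strongly dominant negative while much feebler ones have no effect.

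Since this rests on one kinase, expect anything from background to half of wild type or more. Use one unsaturated exposure and a shared linear axis, with enough replicates to distinguish a twofold difference. Include a mock purification and equal amounts of activation-loop and catalytic-aspartate mutants, and adopt as the inactive control a well-behaved one whose band is close to the mock's.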